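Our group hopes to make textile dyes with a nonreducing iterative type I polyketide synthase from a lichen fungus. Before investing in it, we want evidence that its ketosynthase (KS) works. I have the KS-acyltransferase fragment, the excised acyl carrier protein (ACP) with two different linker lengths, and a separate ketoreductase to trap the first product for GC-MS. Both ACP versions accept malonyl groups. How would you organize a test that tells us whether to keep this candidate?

The 3-hydroxybutyrate signal arises when a loaded carrier meets a primed KS, condensation occurs, and the product is reduced and released. Loading proves nothing about that meeting. Both of your excised ACPs could fail there and make you discard a good enzyme.

Add *E. coli* holo-ACP as a third carrier now. It evolved to find separate partners, although its ability to rescue such assays is known from just one bird enzyme, and many excised ACPs work well.

Verify priming and loading by mass spectrometry. Incubate each carrier at 100 µM holo protein with 5 µM of each enzyme, 50 µM acetyl-CoA, 50 µM malonyl-CoA and 4 mM NADPH for three hours at room temperature. Release products with 0.35 M KOH (65 °C, 20 minutes), then acidify, extract and silylate. Run a standard and a catalytic cysteine-to-alanine KS control. Also seek longer products by LC-MS, since nonreducing synthases may extend the diketide before reduction.

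Keep the candidate if any carrier gives KS-dependent product. Otherwise, check reduction of each acetoacetyl-ACP and test the undivided synthase before deciding.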